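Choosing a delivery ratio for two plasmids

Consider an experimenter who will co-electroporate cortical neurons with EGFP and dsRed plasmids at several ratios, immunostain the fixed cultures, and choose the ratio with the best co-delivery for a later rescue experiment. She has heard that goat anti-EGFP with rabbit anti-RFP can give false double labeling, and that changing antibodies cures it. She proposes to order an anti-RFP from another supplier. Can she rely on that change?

With the affected combination, neurons carrying only EGFP stain for both reporters, while dsRed neurons remain red-only. Co-delivery is then overestimated, and a poor ratio can look excellent. The error is easy to accept, since nearly complete overlap is what one expects after co-electroporation.

A combination that does not cross-react removes the false labeling. Buying one new antibody does not guarantee such a combination. Suspicion falls mainly on the anti-RFP binding EGFP, but a secondary could be responsible, and another supplier's product might behave like the first.

The replacement must therefore be tested as a complete set. Electroporate one culture with EGFP alone and another with dsRed alone, stain both with all the proposed primaries and secondaries, and image them at the experimental settings. The EGFP-only culture is decisive: if it is red, change the combination again and retest.

Once that culture is free of red and the dsRed culture stains cleanly, she should stain the ratio series with the same set and choose her ratio by the fraction of green neurons that are also red.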